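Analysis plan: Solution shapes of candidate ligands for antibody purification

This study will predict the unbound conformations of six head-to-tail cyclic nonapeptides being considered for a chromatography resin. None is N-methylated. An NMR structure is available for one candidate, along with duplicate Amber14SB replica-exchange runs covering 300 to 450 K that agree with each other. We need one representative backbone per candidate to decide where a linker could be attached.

Agreement between duplicates will not count as convergence, because both can be held behind the same barrier to coupled ψ rotation. Predictions will instead draw on four protocols, whose artifacts should tend to differ while the native conformation appears repeatedly.

Amber96 and Amber14SB will each be sampled in generalized Born solvent by eight-replica exchange (1 μs per replica) and 10 μs of simulated tempering (300–500 K). After excluding the initial 10%, we will pool equal numbers of 300 K frames, align backbones, and run HDBSCAN on the coordinate principal components carrying 80% of the variance. The largest cluster's centroid will be the prediction.

Any dominant cluster that conflicts with NMR or with other protocols will have its distinguishing torsions examined for two-way transitions. We will then test a higher ceiling, a different sampler and substituted ψ parameters individually. Depletion at 300 K under the hotter ladder will suggest trapping. Model error will be inferred only when dominance persists through repeated crossings.

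Pooled fractions will not be reported as equilibrium probabilities. Reliability for flexible rings is uncertain, so the selected ligand will be checked by NMR.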